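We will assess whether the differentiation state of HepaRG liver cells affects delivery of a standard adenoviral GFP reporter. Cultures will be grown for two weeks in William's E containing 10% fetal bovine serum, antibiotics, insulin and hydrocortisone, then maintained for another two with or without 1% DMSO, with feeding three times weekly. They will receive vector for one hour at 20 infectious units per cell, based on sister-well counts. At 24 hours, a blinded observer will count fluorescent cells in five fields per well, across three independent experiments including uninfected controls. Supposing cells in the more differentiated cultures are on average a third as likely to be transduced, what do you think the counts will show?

Counting green cells per field works best on uniform monolayers, where each field holds about the same number of cells. HepaRG cultures form islands of small hepatocyte-like cells among flatter biliary-like cells, so density deserves a thought. To erase your effect, though, the DMSO cultures would need three times as many cells per area. Both arms reach confluence before treatment, and 1% DMSO should alter cell number far less than that. Your sister-well counts will show any difference, and fields chosen without regard to morphology will sample both cell types.

The method also needs transduced cells to be equally visible. Differentiated hepatocytes autofluoresce, and DMSO can alter reporter promoter activity, but adenoviral GFP is usually well above background by 24 hours, and your uninfected wells establish that background. These effects should move a few dim cells across the threshold without concealing a threefold difference.

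I expect the DMSO-differentiated cultures to show roughly a third as many fluorescent cells per field as the untreated cultures, probably in a patchy distribution, with essentially none scored in uninfected wells. That would fairly reflect reduced transduction, and dividing by the sister-well cell densities will refine the ratio.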